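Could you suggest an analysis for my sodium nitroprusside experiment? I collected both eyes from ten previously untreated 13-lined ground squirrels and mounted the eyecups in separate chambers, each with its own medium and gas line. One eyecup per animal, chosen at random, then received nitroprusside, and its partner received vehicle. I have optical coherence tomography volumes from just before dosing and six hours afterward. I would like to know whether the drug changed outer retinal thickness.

Most people would start with a paired comparison of each animal's two eyes, and that is the right choice here.

Pairing becomes misleading when a damaging dose of nitroprusside is injected into the eye of a living squirrel. The opposite eye can then degenerate too, which narrows the difference and makes separate vehicle-only animals necessary. Your eyes were removed before they met the drug, and they shared neither medium nor gas. Treatment of one had no route by which to affect its partner.

Have someone unaware of the assignments measure several matching locations in each pair of scans, and average them within each eyecup. Calculate fractional change as six-hour thickness/initial thickness − 1. For each squirrel, subtract the vehicle eyecup's change from the treated eyecup's change, which accounts for the effects of dissection and incubation.

Plot the ten differences and report their mean with a 95% confidence interval. A paired t test is suitable if they look roughly normal. You do not need any additional control animals.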